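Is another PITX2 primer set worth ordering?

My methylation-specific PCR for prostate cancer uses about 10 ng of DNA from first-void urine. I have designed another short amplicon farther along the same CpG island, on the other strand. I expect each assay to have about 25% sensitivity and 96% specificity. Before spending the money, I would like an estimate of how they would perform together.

Best answer: The usual approach is to assume that methylation spans the island and both assays will find the same patients, but this overlooks whether the templates reach the tube. Urine supplies few tumor fragments, and after conversion each region and strand is a separate target. Your assays may often succeed in different people.

Forecast from independence, then trim the gain a little for shared shedding. Here the independent rate is U = 0.25 + 0.25 − 0.25 × 0.25, or about 44%. With M as the better single rate, M + 0.7(U − M) predicts 38% sensitivity. Applying this to your 4% false positive rates predicts about 93% specificity.

That merits a pilot on patient urine. Run both throughout, call either signal positive, and score the island once. The multiplier is only a rough guide from sparse evidence, so replace it with (C − M)/(U − M), using your measured rates, where C is the combined rate. Bootstrap patients for an interval, and judge whether the extra detections repay the extra false alarms.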